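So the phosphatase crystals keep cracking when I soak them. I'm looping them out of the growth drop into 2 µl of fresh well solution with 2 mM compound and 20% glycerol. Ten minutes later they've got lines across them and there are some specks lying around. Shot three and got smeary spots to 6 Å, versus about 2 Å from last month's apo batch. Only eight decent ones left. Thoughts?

My best bet is osmotic shock, since the crystals meet 20% glycerol, compound solvent and fresh well solution all at once. Add compound in well solution gradually to the growth drop, keeping any DMSO around 2%. Then cryoprotect exactly as you did the apo batch, with compound included, or raise the glycerol in 5% steps just before freezing.

Next is the ligand itself, because binding can move an active site loop and strain the lattice. This becomes the favorite if the apo crystals tolerated the same glycerol treatment. Try 0.2 mM and work upwards. An acidic compound can also shift the pH, so check the soak with pH paper.

The specks are probably precipitated compound. If they also appear in a drop without a crystal, lower the concentration and spin the solution. Rounded crystal edges would instead suggest dissolution, which calls for slightly more precipitant.

To separate the causes, use your ugliest crystals or fragments. Give one your current ten minute soak with solvent but no compound, and another compound without glycerol. Cracking in the first implicates the solution or transfer, while cracking only in the second implicates the ligand. Also shoot one unsoaked crystal, frozen as last month, to confirm this batch diffracts.

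If gentle soaks still fail, co-crystallize, crushing the cracked crystals for seeds. I'd set those trays now.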